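When you switch something off and nothing changes, what have you learned? Silence one neuron type in a nematode, and it may learn an odour normally. Silence a wider group that includes that same neuron, and learning nearly vanishes. Its partners probably cover for it, although weaker silencing remains possible.

Or give activated immune cells called dendritic cells galactose in place of glucose. Glycolysis drops, but their energy alarm never sounds, because respiration makes up the difference. In both examples, we watch an end result that seems to have more than one means of support.

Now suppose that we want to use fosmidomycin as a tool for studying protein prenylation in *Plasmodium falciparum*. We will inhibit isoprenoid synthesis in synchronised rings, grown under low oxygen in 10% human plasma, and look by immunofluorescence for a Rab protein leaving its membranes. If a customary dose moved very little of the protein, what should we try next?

We would be cutting off one source of a material and inspecting only the finished product, which looks the same whoever supplied it. Synthesis is our silenced neuron, or our glycolysis. The compensating partner is salvage, by which parasites phosphorylate external prenols and attach them to proteins. We could easily decide that this Rab hardly depends on isoprenoids.

Try restricting both sources together. As little as 10% plasma offers enough lipid, probably geranylgeraniol, to cushion the drug, and delipidation brings the growth IC50 down approximately threefold. The shift for our imaging endpoint needs its own titration.

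Divide one donor's plasma, delipidate and dialyse a portion, and give that medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Test both media with and without drug. Adding 5 µM geranylgeraniol should reverse any displacement due to prenyl shortage. If the protein still stays put, turn to a prenol kinase knockout, because salvage survives both delipidation and a move to lipid-rich albumin.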